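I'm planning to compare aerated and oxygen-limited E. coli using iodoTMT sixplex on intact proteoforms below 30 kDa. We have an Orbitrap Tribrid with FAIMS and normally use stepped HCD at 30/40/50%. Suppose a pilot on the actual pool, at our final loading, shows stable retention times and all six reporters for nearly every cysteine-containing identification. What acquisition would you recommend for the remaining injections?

I would keep your current settings. Stepped HCD becomes a problem when it identifies tagged intact proteoforms but leaves most without complete reporters, as happens in bacterial pools with widely unequal channels. That is when separate 25% CID and 80% HCD scans pay off.

In the pilot you describe, almost everything carrying a tag is already quantified. A reporter scan would have next to nothing to recover, could not help cysteine-free proteoforms, and would cost identifications. Given that pilot, finish the injections with stepped HCD.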